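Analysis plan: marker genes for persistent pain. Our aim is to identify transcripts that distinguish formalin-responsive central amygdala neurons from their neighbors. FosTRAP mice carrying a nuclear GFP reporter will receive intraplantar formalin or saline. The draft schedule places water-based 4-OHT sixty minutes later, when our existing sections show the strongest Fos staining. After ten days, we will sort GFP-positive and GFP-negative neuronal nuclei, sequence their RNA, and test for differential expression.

The formalin arrives by needle, and restraint and puncture themselves activate the central amygdala. Tagging at sixty minutes would mix procedure-responsive nuclei into the GFP-positive pool, and saline samples cannot reveal which nuclei those are.

We will therefore move 4-OHT to five hours, when the procedural response has subsided but formalin still drives tagging. Because this interval has limited support, histology at two- and five-hour delays will precede sequencing. We will accept a delay only if saline counts approach those from 4-OHT alone and formalin counts remain clearly higher, even if it yields fewer nuclei.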